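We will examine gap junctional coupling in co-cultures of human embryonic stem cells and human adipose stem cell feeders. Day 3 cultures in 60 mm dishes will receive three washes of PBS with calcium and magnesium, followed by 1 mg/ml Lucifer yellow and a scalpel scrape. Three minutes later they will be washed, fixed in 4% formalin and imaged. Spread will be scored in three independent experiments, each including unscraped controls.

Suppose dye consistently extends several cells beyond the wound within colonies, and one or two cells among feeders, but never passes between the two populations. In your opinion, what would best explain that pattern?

Let's start with what the dye can do in three minutes. Lucifer yellow is about 450 daltons and charged, so it enters wounded cells and passes through gap junctions but does not readily cross intact membranes. If we allow roughly tens of seconds per well-coupled cell, we expect several rows to fill. Stem cells are roughly 10–15 micrometres across, while spread feeders can span 50–100, so five colony cells and one or two feeders cover comparable distances. We therefore shouldn't turn the cell counts into a ratio of channel permeabilities.

Could cytoplasmic bridges or wound-induced fusion mimic coupling? Bridges left after division mostly join sister pairs, and fusion should be rare and confined to the cut. To produce consistent spread several cells deep, they would have to connect most cells along the wound, which is implausible. Our unscraped controls separately cover uptake that needs no wound, and endocytosis over three minutes should be slight.

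Now let's ask whether the dye simply runs out of time or brightness at the boundary. A feeder with several times a stem cell's volume would dilute incoming dye, so we could miss weak transfer in that direction. But a loaded feeder is a large reservoir for a small stem cell, and we see no transfer that way either. Spread within both populations also shows that channels stay open long enough under our conditions. The informative places are those where a bright cell touches an unwounded cell of the other type.

The best explanation is that we have two separate communication compartments. The stem cells are well coupled through gap junctions, the feeders are coupled over fewer cells, and few or no dye-permeable junctions form between them. That probably reflects limited close adhesion at the colony edge and needn't mean incompatible connexins. Feeder support is then most likely to come through secreted factors and matrix.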